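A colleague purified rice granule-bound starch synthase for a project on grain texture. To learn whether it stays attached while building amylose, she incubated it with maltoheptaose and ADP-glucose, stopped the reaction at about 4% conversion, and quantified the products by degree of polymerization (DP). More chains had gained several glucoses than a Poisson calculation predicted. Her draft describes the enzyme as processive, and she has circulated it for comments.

The conclusion needs a longer acceptor behind it. Poisson statistics assume that DP7 and its products react equally fast, yet the related barley enzyme speeds up about threefold at DP8 and only appears processive from there. If products react r times faster, a distributive enzyme re-extends roughly rx/2 of them at low conversion x. A threefold jump would lift her baseline from 2% to about 6%.

Rice may have a different threshold or none, and the barley evidence for retention is indirect. She should check by measuring initial rates across available lengths at identical, subsaturating molarity. She should then collect time courses on maltotriose and on DP8 or longer, at or past any jump, stopping before ADP-glucose is exhausted.

Those relative rates, k, give a replacement baseline for molar concentrations: dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Both reactions belong beside this prediction at the same glucose incorporation, with unmeasured rates varied.

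I would accept processivity for the long acceptor if an excess tail appears while that acceptor still exceeds its first product, and the multiply extended share of products has a positive intercept at zero conversion.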